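The dye PKH26 is given through the nose to mark the macrophages resident in a mouse's lungs. During allergen challenge, dendritic cells can briefly acquire it too, possibly by eating marked cells. Checks made only before and afterwards overstate how selective it is.

Yeast mutants are often held in meiotic arrest so that their chromosome pairing can be scored. Given that extra time, some poor performers make up the deficit, probably by accumulating more of the DNA breaks that start pairing. In both cases, by different routes, a real difference has shrunk before anyone looks.

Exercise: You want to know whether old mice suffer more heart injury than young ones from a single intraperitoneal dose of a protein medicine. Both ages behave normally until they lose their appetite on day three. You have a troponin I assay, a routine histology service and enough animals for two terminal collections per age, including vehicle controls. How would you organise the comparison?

Solution: Days separate the trigger from its visible result, leaving room for a signal to pass unseen. Like the stray dye, troponin can appear only in the middle, high in outwardly healthy mice and normal in sick ones, probably because leakage subsides. Like the yeast strains, the two ages could then look misleadingly alike, although here the damage persists.

Collect blood from both ages at about 24 and 48 hours, bleeding controls identically and avoiding cardiac puncture. Add 6–8 hours if more animals become available. Laboratories disagree on whether the rise survives to 48 hours, so check the pattern at each age before ranking them. Do not expect routine histology to fill gaps in the schedule, as it can appear normal even when troponin is high.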